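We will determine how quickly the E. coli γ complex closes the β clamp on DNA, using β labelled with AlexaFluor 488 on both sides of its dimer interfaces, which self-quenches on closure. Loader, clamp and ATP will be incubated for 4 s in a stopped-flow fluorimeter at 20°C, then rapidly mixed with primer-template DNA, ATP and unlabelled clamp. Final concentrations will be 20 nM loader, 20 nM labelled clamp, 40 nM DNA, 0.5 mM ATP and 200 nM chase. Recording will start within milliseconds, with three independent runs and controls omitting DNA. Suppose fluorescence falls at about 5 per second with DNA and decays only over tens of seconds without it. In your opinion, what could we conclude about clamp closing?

Your no-DNA control settles the main concern, which is that rapid flow might disrupt the loader-clamp complex and let the clamp shut. That control experiences the same mixing, yet decays roughly a hundred times more slowly. Neither flow nor spontaneous dissociation can therefore contribute much to the fast phase. The tenfold excess of unlabelled clamp also makes reopening of labelled clamps minor, so you are watching essentially one turnover.

The other consideration is that the clock starts at mixing, so the rate includes DNA binding and any steps preceding closure. At 40 nM DNA, binding must occur at roughly 10⁸ per molar per second or faster to support your rate, so it could contribute to the observed time. Repeating at higher DNA concentrations would show by how much, but would not alter the evidence that DNA triggers closure.

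I would conclude that primer-template DNA triggers closing of the loader-bound clamp at an observed rate of about 5 per second at 20°C under these conditions, a half-time of about 0.14 s. The ring's own closing movement is at least that fast. The slow decay without DNA most likely reflects clamps leaving the loader, closing and being replaced by chase.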